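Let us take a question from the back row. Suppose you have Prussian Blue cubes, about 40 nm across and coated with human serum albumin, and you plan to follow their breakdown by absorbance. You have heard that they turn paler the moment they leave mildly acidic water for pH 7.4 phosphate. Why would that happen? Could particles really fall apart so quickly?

They do turn paler. Within seconds the peak drops by about a fifth and slides from around 710 to 685 nm. But what drives this is a reversible acid-base equilibrium. Sodium hydroxide lowers and shifts the band with no phosphate present, and acid moves it back. Which group gives up the proton? Water bound to surface iron(III) is a likely candidate, though that is unproven. Actual decomposition takes hours. So read your sample at 690 nm immediately after mixing it into the phosphate, call that 100%, and express every later reading against it.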